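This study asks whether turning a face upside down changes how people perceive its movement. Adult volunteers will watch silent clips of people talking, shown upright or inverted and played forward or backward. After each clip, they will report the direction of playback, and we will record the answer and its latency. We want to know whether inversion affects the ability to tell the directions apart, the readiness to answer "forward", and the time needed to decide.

**Design.** Orientation will be presented in separate blocks and will change only at a break. Half the observers will start upright and half inverted. We will not shuffle all trials together, because upright and "forward" both seem normal, so observers may partly report orientation when asked about direction. Switching may also slow inverted trials disproportionately. Shuffling could therefore create two of the three effects we seek, whereas the upright sensitivity advantage is expected under either arrangement.

**Trials.** Each block will contain equal numbers of forward and backward clips in random order. Both orientations will use the same clips. We will log blinks, since clips with them are easier to judge and clips without them attract "forward" answers. Responses will be accepted only after playback ends, to equate viewing time.

**Measures.** For each observer and orientation, H will be the proportion of forward clips called "forward", and F the proportion of backward clips called "forward". With z as the inverse cumulative normal, sensitivity is d′ = z(H) − z(F), and the criterion is c = −[z(H) + z(F)]/2. Negative c indicates a preference for "forward". Reaction times will be log-transformed.

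**Tests.** We will compare all three measures across orientations and check whether each difference depends on block order. We will also test each criterion against zero, because a general preference for "forward" can persist in separate blocks.

**Interpretation.** Any criterion or speed differences in shuffled pilot data will be reported as possibly reflecting response association and switching costs. The evidence for these mechanisms is indirect, and small differences may survive blocking. If resources allow a direct check, we will randomly assign further observers to blocked or shuffled sessions with equal trial counts and test the design-by-orientation interaction.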